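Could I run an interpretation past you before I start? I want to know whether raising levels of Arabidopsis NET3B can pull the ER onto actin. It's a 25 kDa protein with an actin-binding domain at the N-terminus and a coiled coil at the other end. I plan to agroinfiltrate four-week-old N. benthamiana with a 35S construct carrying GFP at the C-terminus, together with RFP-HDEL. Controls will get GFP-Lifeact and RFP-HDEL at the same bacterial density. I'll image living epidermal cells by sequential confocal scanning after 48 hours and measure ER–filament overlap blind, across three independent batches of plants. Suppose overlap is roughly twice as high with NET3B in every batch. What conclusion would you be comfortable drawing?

The tag deserves consideration because GFP, at about 27 kDa, doubles the protein's size and could obstruct the coiled coil or encourage weak self-association. To explain the result, though, it would have to create an ER-recruiting activity that NET3B lacks. GFP has no appreciable affinity for ER, it sits at the opposite end from the actin-binding domain, and the Lifeact control also concentrates GFP on filaments. Steric interference would more probably weaken recruitment than produce it. The tag could alter the effect's size, but is unlikely to be its source.

A second concern is that the two proteins may label or bundle actin differently, changing chance overlap in the thin cortical cytoplasm. A doubling by that route would require a large difference in filament coverage, which should be obvious in the images. Lifeact already labels the network broadly, so NET3B is unlikely to reveal twice as much. Rotating one channel provides a simple estimate of chance overlap from the same data. Sequential scanning makes bleed-through an unlikely contributor.

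A consistent doubling would therefore support the conclusion that overexpressed NET3B–GFP increases ER association with actin in N. benthamiana epidermal cells, as expected if raising NET3B levels draws ER onto the filaments. That answers the question posed. Whether NET3B contacts the membrane directly or through a partner, and whether it is required at native levels in Arabidopsis, remain separate questions.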